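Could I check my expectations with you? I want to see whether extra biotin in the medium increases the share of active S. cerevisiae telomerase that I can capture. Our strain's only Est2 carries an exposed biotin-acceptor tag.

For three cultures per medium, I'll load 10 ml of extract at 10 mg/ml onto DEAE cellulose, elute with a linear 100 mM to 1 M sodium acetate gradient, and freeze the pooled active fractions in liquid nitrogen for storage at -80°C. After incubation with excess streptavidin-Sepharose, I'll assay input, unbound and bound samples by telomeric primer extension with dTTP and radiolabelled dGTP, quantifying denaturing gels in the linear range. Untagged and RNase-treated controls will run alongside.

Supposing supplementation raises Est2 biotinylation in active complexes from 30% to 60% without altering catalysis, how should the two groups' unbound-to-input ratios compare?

The unbound-to-input ratio measures the share of active telomerase that escapes capture. With an exposed tag, excess streptavidin and no untagged Est2, it should be close to one minus the biotinylated fraction.

Free biotin from the supplemented medium could compete for the beads, but it would have to occupy most of their sites to matter. Harvesting removes nearly all the medium, and DEAE fractionation further reduces the small intracellular pool. Residual biotin and endogenous biotinylated proteins are unlikely to exhaust beads used in excess.

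Multiple Est2 molecules per complex would change the arithmetic, since one biotin could capture them all. A stable, independently labelled dimer would leave 0.49 and 0.16 unbound. However, yeast telomerase can function as a monomer, and nothing here suggests that dimers would dominate after salt elution. Even then, the direction would hold.

The expected ratios are therefore about 0.70 without supplementation and 0.40 with it, comparing equivalent portions of input and unbound material. The supplemented ratio should be about 0.57 times the unsupplemented one, corresponding to a doubling of the captured share. The untagged control will reveal any handling loss or tag-independent binding to correct for. Bound activity should also roughly double relative to input, although immobilized enzyme need not extend primers as efficiently as soluble enzyme.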